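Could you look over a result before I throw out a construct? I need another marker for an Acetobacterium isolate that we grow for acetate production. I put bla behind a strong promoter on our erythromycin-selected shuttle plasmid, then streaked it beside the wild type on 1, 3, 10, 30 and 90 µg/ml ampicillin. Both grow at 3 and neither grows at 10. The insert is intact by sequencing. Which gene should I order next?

Growth on those plates reflects the gene, drug and medium acting together, so bla could still work with another β-lactam or in liquid. Before ordering anything, titrate carbenicillin and ampicillin separately against both strains, on agar and in broth, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Threefold jumps can skip the entire useful range. Look for doses that stop the wild type completely while your construct grows. If both stop together, subdivide the interval below. Success isn't guaranteed, so verify any promising dose with fresh transformants and a no-DNA control.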